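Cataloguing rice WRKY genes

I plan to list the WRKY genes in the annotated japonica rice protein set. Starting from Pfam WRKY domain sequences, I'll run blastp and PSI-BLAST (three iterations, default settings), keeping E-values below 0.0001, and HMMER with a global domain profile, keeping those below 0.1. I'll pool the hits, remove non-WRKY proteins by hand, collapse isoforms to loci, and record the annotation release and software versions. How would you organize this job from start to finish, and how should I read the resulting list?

The job begins with freezing one protein release, its gene-to-isoform table and the Pfam version. The queries should span the WRKY groups, including both the C2H2 and C2HC zinc-finger types. After the three searches, hits can be pooled in a table recording method, score and domain coordinates, with a check that no output limit has truncated the results.

Missed members are the natural worry. However, the WRKY domain is about 60 residues long and strongly conserved, so intact copies usually score far beyond these cutoffs. A global profile may penalize truncated domains, but the local BLAST searches cover that weakness. A gene would have to escape all three methods, which is likely only for a few badly degraded or fragmentary models.

The opposite risk is that PSI-BLAST drift or the permissive HMMER threshold admits unrelated proteins. These should be few and readily recognized by aligning candidates and inspecting the WRKYGQK region and zinc-binding residues. Curation should retain variants such as WRKYGKK and WRKYGEK, flag partial domains separately, and record a reason for each rejection. Isoforms can then be collapsed by locus identifier, keeping the representative with the most complete domains, counting two-domain proteins once and keeping tandem duplicates distinct. The final table should give locus, position, domain number, finger type and completeness, alongside the versions and commands used.

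The plan is sound as it stands and should yield roughly 100 loci, depending on the release. The list can be read as an essentially complete catalogue of recognizable WRKY genes in that annotation. Genes absent from the annotation lie outside its scope and would need a translated genome search, while membership alone does not demonstrate expression or DNA binding.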